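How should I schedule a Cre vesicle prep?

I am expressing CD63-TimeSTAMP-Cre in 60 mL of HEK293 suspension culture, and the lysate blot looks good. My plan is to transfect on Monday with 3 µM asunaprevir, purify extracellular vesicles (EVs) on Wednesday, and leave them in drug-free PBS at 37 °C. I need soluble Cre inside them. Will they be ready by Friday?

The asunaprevir in Monday's culture is what will cost you. EVs made with it stay almost entirely uncleaved, even after washing and days of warming. Leave it out throughout, harvest Wednesday, and use or freeze them immediately, treating cleavage as fixed at isolation. Cre still loads, apparently because cleavage is slow enough for some fusion to be sorted first. Evidence is limited, so blot equal particle numbers against a 3 µM reference and compare free Cre near 38 kDa. For more free cargo, consider a DnaB mini-intein linker carrying C1A and S155D.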